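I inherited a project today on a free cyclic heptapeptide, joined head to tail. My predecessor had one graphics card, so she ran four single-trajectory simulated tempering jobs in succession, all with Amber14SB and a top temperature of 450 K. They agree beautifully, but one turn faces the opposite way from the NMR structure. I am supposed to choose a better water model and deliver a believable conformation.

Ordinarily I would accept four matching runs and move to explicit water, but all four faced identical barriers. Reversing that turn may require adjacent ψ angles to rotate together, which 450 K might never achieve.

I'll check those angles for return trips, then change one thing at a time: a higher ceiling, replica exchange, Amber96 ψ terms. If extra heat alone depletes this shape at 300 K, trapping is implicated. For the deliverable, I'll combine both force fields and both samplers equally and take the biggest cluster, because the native fold tends to recur while the traps vary.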